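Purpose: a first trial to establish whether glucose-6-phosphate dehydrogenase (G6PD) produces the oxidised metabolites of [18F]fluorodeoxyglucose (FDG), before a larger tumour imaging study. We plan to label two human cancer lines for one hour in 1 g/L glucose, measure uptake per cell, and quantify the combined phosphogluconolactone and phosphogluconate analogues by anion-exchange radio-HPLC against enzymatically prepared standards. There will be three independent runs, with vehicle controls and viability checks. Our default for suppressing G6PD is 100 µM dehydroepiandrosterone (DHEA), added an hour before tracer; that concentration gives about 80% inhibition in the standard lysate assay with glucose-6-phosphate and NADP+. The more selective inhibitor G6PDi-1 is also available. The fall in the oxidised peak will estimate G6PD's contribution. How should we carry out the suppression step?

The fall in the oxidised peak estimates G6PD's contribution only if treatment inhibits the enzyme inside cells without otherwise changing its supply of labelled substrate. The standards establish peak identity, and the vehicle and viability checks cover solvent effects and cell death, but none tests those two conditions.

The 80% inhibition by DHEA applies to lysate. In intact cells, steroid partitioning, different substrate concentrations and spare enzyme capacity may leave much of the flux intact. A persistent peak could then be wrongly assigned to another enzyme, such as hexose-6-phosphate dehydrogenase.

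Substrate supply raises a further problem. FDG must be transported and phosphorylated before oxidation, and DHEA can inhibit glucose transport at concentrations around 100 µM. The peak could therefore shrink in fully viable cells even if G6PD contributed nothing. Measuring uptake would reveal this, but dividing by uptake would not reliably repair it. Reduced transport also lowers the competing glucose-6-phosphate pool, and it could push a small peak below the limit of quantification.

A more selective drug would still leave the first condition in doubt, because the reaction that must be inhibited is oxidation of FDG-6-phosphate. Potency against glucose-6-phosphate need not transfer to an analogue that the enzyme handles differently. Depleting the protein avoids that assumption.

How badly the assumption can fail is an empirical matter that the stated facts could not reveal. Experimental measurements suggest that DHEA and G6PDi-1 can both increase the oxidised products, and uptake can rise as well, while G6PD depletion decreases those products. Altered substrate handling is one proposed explanation. The data are sparse and not consistent across laboratories, so a small comparison of each drug with vehicle should establish the direction in these two lines.

The suppression step should therefore be genetic. Transfect separate cultures with G6PD, hexose-6-phosphate dehydrogenase or non-targeting siRNA, and label once immunoblots show depletion, typically near 72 hours. Keep the one-hour labelling, 1 g/L glucose and three independent runs. Report the oxidised peak as a fraction of total radioactivity, and multiply by uptake to obtain the amount per cell. A decrease after verified G6PD loss would support that enzyme as a source, whereas neither drug response should be converted into a contribution.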